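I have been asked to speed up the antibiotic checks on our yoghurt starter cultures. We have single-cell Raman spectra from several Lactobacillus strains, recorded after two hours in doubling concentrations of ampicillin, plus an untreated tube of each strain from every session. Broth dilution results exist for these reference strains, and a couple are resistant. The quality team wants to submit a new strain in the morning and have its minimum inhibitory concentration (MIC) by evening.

What catches my eye is that the deciding doses sit near the MIC, where cells in one tube need not respond alike. In E. coli, some can gain nucleic-acid signal and lose protein signal, some do the reverse, and others stay put. If our lactobacilli behave that way, an average will cancel much of the response and suggest resistance. A linear classifier won't rescue me, since one flat boundary cannot cut both tails away from the middle. I need a nonlinear verdict on each cell, followed by a vote.

First I'll correct the backgrounds, crop to 650–1750 cm⁻¹ and normalise. From every spectrum, untreated ones included, I'll subtract the mean of the controls for that strain and day.

Next I'll run principal component analysis on these differences and draw histograms of the leading scores. If treated cells spill out on both sides, both tails stay in.

For training, untreated susceptible cells get the label "no effect", and susceptible cells at inhibitory doses get "effect", even though some will look unchanged. Lower doses and resistant strains are saved for testing. I'll fit a support vector machine to the full difference spectra with the kernel exp(−γ‖d−d′‖²), where d and d′ are two such spectra, tuning γ and the cost inside the training folds.

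Each cell of a new strain then casts one vote. The concentration at which "effect" takes the majority is my MIC estimate, and I expect wavering just below it. I'll start with eleven treated cells and eleven controls, then subsample both groups to settle the number.

The evidence for this is limited to a few E. coli strains, so I must check that it transfers. I'll hold out whole days and strains, compare with broth dilution, confirm that resistant strains vote "no effect" below their MICs, and run averaging on the same folds.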